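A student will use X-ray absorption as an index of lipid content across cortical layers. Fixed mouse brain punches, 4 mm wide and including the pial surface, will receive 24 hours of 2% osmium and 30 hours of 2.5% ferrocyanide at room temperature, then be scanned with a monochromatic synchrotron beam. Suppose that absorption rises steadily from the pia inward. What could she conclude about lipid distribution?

Model answer: Beam hardening is the familiar source of false depth profiles, but a monochromatic beam excludes it. The weakness is that the layers being compared lie at different distances from the processing solutions. A label reports its target fairly only if it is retained equally everywhere, and an extracting solution has the most time to work on whatever lies outermost.

Here osmium is the label, and a separate ferrocyanide bath can wash it out, surface first. The upper layers could therefore absorb less even with identical lipid content. She cannot conclude that they are poorer in lipid. A similar decline towards the cut sides, within a single layer, would point to washout.

For the lipid index, she should confirm full osmium penetration and scan before ferrocyanide. If she needs that bath for later ultrastructure, it requires its own timing, since brief exposure can leave gradients and very long exposure can destroy tissue. Safe times vary between labs, and good results from 17–22 hours in 2 mm blocks involve further osmium, which she omits. She should adopt a complete protocol validated for her punches, or try times from 90 minutes to 24 hours with identical later steps. Because absorption doesn't establish membrane contrast, she should select the shortest adequate time from electron micrographs of edge and core.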